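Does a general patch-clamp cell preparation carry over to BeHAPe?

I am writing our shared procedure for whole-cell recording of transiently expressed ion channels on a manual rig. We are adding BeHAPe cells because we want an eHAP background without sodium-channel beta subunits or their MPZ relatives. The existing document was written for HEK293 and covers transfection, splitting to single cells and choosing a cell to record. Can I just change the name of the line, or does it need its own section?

Best answer: The usual procedure resuspends cells in fresh medium and triturates them apart, and those two actions are exactly what makes BeHAPe cells bleb and resist sealing. Parental eHAP cells do not behave this way, and beta re-expression is no cure. Give the line its own section, with conditioned medium and low shear at the top.

**Begin over a week early.** Let cells reach confluence in IMDM plus 10% serum, continue for seven more days, and collect the medium. Filter it at 0.22 µm for storage at 4°C. Medium from younger cultures has not been tested. Also enrich the naturally arising diploids, which are bigger and easier to patch, using forward and side scatter instead of toxic Hoechst staining.

**Transfect two days before recording.** Use reverse transfection with a GFP marker, and anticipate around 30% positive cells.

**Replate 24 hours later.** Release the cells with Versene. From the wash onward, use only conditioned medium. Send the resuspended cells immediately through 10 µm nylon mesh and keep any pipetting brief and soft. Cell-sized pores do most of the dispersal, which common 35–40 µm strainers cannot. Spread the cells sparsely over multiple 35 mm tissue-culture dishes, testing dilutions for overnight isolation. Validate coverslips separately.

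**Record the next day.** Aim for 12–16 hours after plating, with a limit of 24, and 36–48 hours after transfection. Exchange one dish into bath and complete everything, drugs included, in roughly 30 minutes. That may allow just one cell. Select smooth cells of like brightness, and do not interpret their current density as trafficking. For NaV1.5, specify 1.5–2 MΩ pipettes, 5–10 pF capacitance, 1–12 nA currents, access resistance less than 6 MΩ and more than 90% compensation.

Tell users to look for blebs first and, if they are common, to audit medium, pipetting and time in bath. The improvement is incomplete and has been described only qualitatively by one laboratory, without comparisons against trypsin or same-day plating. Measure your own yield before scheduling experiments.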